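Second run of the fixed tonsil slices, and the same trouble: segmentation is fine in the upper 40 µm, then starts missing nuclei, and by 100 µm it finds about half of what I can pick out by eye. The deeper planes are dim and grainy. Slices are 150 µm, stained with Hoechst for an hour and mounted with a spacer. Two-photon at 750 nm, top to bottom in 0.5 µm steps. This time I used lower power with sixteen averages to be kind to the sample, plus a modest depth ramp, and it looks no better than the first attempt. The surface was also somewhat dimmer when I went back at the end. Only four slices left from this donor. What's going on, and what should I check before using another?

My best bet is that you are losing excitation with depth, because tonsil is densely packed and scatters 750 nm light strongly. Incomplete Hoechst penetration is a close second. Lower power made the deep signal worse, since halving power quarters the signal, and sixteen averages at 0.5 µm steps probably explain the surface fading. Hoechst 33342 bleaching can also go roughly as power squared, so lowering the power and averaging back to the same signal may spare little dye. That can vary with the preparation, so recheck the surface after changing settings.

You can check all this on a slice you have already used.

1. Flip it and image an unscanned area. If the former bottom is bright and the signal falls off in the same way, both faces are stained, but the middle is still in question. If the signal in your existing stacks recovers near the far face, that already points to staining.

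2. Cut across the slice and image the cut face, where every original depth is equally accessible. Bright edges with a dim core mean poor penetration. Restain overnight at 4 °C with 2 to 5 µg/mL Hoechst and 0.3% Triton, free-floating with rocking.

3. If the staining is even, go straight to 100 µm in a fresh field and raise the power until the nuclei are clear. Repeat at 25 µm intervals to build the ramp, which may need severalfold more power at the bottom. Trying 780 to 800 nm is also worthwhile.

4. If deep nuclei become bright but stay smeared, suspect refractive index mismatch. Match the objective to the mountant and adjust any correction collar at about 75 µm.

Then run a stack with 1 to 1.5 µm steps and two averages, which is at least sixteen times fewer scans. Normalize intensity by depth before segmenting, because you can already see nuclei that the software misses, and compare with hand counts at three depths.

If that still falls short, equilibrate overnight in 80% glycerol with antifade, allowing for shrinkage, or image 75 µm from each side between two coverslips. Use a new slice only once the deep counts agree.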